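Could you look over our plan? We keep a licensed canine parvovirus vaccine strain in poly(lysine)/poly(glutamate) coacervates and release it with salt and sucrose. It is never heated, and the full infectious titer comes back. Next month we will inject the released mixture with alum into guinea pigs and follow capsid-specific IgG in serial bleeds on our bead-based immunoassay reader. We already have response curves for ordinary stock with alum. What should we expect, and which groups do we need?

Most people would match infectious doses and expect the old curves. Expect less IgG. The polypeptides enter the syringe too, and although polycations can be adjuvants, here they probably interfere, perhaps by covering epitopes or competing for alum. Neither effect need reduce infectivity.

The evidence is thin, so run concurrent groups at equal antigen and alum doses: virus in buffer, virus in release solution, that mixture plus polypeptides, and coacervate-derived virus. Add a polypeptide-only control. Read serial serum dilutions, and report the coacervate-to-free ratio of geometric mean titers with its confidence interval.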